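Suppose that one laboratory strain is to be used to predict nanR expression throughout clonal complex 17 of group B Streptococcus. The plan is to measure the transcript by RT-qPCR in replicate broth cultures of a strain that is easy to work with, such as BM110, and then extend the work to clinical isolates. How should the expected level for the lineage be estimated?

Start with how the lineage's expression levels arise. About 90% of CC17 isolates carry SagCOH1II, a restriction-modification system that raises nanR mRNA by methylating a site immediately upstream of the coding sequence. Call their average level H and the lower average of noncarriers L. Then:

Lineage mean ≈ 0.9H + 0.1L.

A typical carrier exceeds this mean by 0.1(H − L). A typical noncarrier falls short by 0.9(H − L). Whatever the size of the gap, the error due to carriage is about nine times larger when a noncarrier is the reference.

Next consider how the reference gets chosen. A random pick would be a noncarrier only one time in ten. However, SagCOH1II also blocks incoming plasmids, making transformation with DNA from E. coli roughly a thousandfold less efficient. Picking for convenience therefore favors the low group, and BM110 belongs to it. More replicates only give a more precise estimate of that low level.

The procedure follows from these two facts.

1. Establish which group each strain belongs to before choosing the reference. Use PCR or an assembly search for SagCOH1II, with COH1 as a positive control.
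2. Verify methylation with a 1 h Cfr13I digest of genomic DNA at 37°C. BM110 DNA is digested, whereas DNA modified by the system survives.
3. Grow the strains under the conditions to be predicted, and sample at equal OD600.
4. For assays that double their product each cycle, calculate each level as 2^−[Ct(nanR) − Ct(gyrA)].
5. Average carriers and noncarriers separately to estimate H and L, and apply the weights above if a lineage mean is required.

When a reference and its test isolates share the same active systems, the carriage error drops out. Since most of CC17 has SagCOH1II, choose a carrier such as COH1 when one strain must stand for the lineage.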